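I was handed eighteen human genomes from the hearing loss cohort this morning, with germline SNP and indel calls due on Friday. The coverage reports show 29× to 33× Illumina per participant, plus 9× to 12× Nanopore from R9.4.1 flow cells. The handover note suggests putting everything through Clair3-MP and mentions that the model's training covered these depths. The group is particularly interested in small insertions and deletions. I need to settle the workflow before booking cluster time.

A quick run on everything would probably give me two to three times the error of Illumina alone, with the worst damage in the indels they care about. Ten or so noisy reads disagree over repeat lengths, and that clouds short-read evidence that was already clear. Having seen these depths in training does not protect the model.

So my default is Clair3 on Illumina only. I would merge the inputs for anyone under about 15× Illumina, but nobody is close. If we topped Nanopore up to around 30×, I would reconsider for SNPs and segmental duplications. I cannot count on those gains at our depth, and stitching callsets together by region would need separate validation.

Other groups' experience is mixed, so I will test this before launching.

1. I will thin a truth genome the models never trained on to 30× Illumina and 10× Nanopore.
2. I will generate Illumina, Nanopore and joint callsets.
3. I will score SNPs and indels separately, genome-wide and within homopolymers, tandem repeats and duplications.
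4. I will switch only if (1 − joint F1)/(1 − better solo F1) falls under one for the variants we need.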